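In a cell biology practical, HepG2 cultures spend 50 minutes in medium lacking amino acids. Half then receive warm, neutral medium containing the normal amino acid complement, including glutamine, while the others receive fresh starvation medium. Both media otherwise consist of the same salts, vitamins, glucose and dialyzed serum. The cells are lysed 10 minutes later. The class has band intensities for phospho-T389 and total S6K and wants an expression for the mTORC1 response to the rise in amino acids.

A hasty result based on the phospho band alone would mistake unequal loading for signaling. The remedy follows from how the bands arise.

Let a lane contain an amount S of S6K, with a fraction f phosphorylated. Within the linear range, the background-subtracted intensities are P = afS and T = bS, where a and b are detection constants. Thus P/T = (a/b)f, and on one blot:

R = (P/T)refed ÷ (P/T)starved = f(refed)/f(starved).

Assigning R to amino acids requires that the treatment introduced no second cause. This would fail if cycloheximide had been used to make them accumulate. NPRL2, a subunit of the mTORC1 inhibitor GATOR1, would then decay unreplaced as 2^(−t/h). The half-life h is around 15 minutes for overexpressed, tagged protein and uncertain for the native form.

Here, neither medium contains a translation inhibitor, and the two differ only in amino acids. No decay term or NPRL2 measurement is required. The class should calculate R for each independent pair and report it as the amino acid response.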